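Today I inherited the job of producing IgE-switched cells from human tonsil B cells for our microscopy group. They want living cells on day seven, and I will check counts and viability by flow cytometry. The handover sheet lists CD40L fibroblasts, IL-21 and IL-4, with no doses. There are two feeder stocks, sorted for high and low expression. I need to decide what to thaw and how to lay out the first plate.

I need IL-4 for switching, but I shouldn't count on it to keep cells alive. In blood B cells receiving CD40L and IL-21, it can lower survival even at 1 ng/mL, and strong feeders increase the harm. Reaching for the high stock could leave the microscopists short of cells.

My leading candidate is therefore the low stock, plated generously at about 4,000 feeders for 1,000 B cells in each well of a 96-well plate. I'll maintain IL-21 at 10 ng/mL and supply IL-4 only at the start.

That expectation comes from limited work with blood cells, and tonsil cells may differ. I'll thaw both stocks and test each at 0, 0.1 and 1 ng/mL IL-4, using randomised replicate wells from several donors. Without the zero, I could overlook a loss shared by every treated well.

On day seven I'll record viability, absolute live counts and switched cells, comparing the stocks within each dose. I'll choose by the number of live IgE-positive cells, since a higher percentage could conceal a shrinking culture.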